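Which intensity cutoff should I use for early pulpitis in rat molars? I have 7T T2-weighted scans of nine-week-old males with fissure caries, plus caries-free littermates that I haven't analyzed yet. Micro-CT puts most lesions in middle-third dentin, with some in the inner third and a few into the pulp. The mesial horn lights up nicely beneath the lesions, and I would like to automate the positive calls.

Open the littermate scans first. You should find that their horns light up too, since that is normal in young rats. Middle-third lesions cause sparse inflammation but look similar, so an intensity cutoff won't identify early pulpitis. You need histology for that.

What you can try automating is spread. Under inner-third lesions, expect more of the coronal pulp to be bright, with no detectable increase in the peak. Divide pulp intensities by the deep masseter maximum in the same slice, and choose a brightness threshold from your sound controls. Across adjacent slices, calculate the number of coronal pulp voxels above that threshold divided by all coronal pulp voxels. Flag teeth whose fraction exceeds the sound range, and report horn-only brightness as indistinguishable from normal.

Inspect the exposed teeth separately. Their worst inflammation appears as a dark patch around the opening, which a brightness detector could pass as healthy.

The spread fraction is unvalidated. Reserve some sound teeth to confirm that they stay negative, and check flagged areas against CD43 and CD68 staining.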